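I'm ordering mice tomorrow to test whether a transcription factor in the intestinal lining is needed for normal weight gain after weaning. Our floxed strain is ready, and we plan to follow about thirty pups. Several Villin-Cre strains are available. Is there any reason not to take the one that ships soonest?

Yes, because crypts that escape deletion can apparently keep a mouse healthy. With Lsd1, the constitutive Robine line misses roughly 10-40% of the epithelium and mice thrive, whereas JAX 021504 deletes throughout, causing poor growth and diarrhea. Start with 021504. Experience varies between labs and alleles, so check it before breeding your cohort. Stain Swiss rolls of every intestinal segment from several knockouts for your factor, since PCR cannot establish completeness. Expand only if positive crypts divided by crypts scored is near zero. Otherwise, change drivers.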